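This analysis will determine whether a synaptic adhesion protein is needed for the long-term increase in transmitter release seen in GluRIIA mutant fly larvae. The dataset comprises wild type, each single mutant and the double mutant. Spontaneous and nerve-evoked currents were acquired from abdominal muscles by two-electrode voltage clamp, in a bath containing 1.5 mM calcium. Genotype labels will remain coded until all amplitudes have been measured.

We will apply the standard quantal content comparison to the existing recordings. Retesting is needed when compensation fails in 0.3–0.5 mM calcium, since such failures can vanish at physiological concentrations, but our bath was already physiological. Each muscle's mean evoked current will be divided by its mean miniature current. We will compare GluRIIA with wild type, and the double mutant with the adhesion mutant. If miniatures shrink in both pairs but release rises only in the first, supported by an interaction test, we will report a requirement at 1.5 mM.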